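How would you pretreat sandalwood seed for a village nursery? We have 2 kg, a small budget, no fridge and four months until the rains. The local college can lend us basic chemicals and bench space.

Assuming this is Indian sandalwood, Santalum album, I would soak it overnight in gibberellic acid (GA3) at 500 ppm and sow now.

Rub off any pulp in water, dry the seed in shade, and crack 20 to check for firm white kernels. Ask the college to weigh 2 g of GA3, dissolve it in about 20 mL of ethanol, and make it up to 4 litres with clean water. Farm shops also sell it cheaply, but check the strength, as you would need 20 g of a 10% product. Mix it on the day and soak the seed for 16 to 24 hours in shade, stirring occasionally. Freshly picked seed is dormant for roughly two months, so if yours is new, sow half now and keep half in a cloth bag somewhere cool and dry to treat six to eight weeks later.

Without GA3, nick or gently crack the shells without harming the kernels, then soak them overnight in water. This is laborious but nearly free. Skip acid, which adds risk you don't need.

Sow 1 to 2 cm deep in raised beds of three parts sand to one part soil, at about 500 g per square metre. Keep them moist but well drained, because seedlings damp off easily, and cover them with wire mesh against rats. Expect the first seedlings in about a month and more over the next two. Your 2 kg is roughly 12,000 seeds, so a reasonable lot might give 3,000 to 6,000 plants.

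Move seedlings into bags at four to six leaves, under half shade. Sandalwood is a root parasite, so give each bag a host, such as an Alternanthera cutting or a pigeon pea, and keep it trimmed.

Plants usually need six to eight months to reach a plantable 30 cm, so most will miss the start of these rains. Use that time to establish permanent hosts such as Casuarina, then plant late in the rains if you can water, or next season.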